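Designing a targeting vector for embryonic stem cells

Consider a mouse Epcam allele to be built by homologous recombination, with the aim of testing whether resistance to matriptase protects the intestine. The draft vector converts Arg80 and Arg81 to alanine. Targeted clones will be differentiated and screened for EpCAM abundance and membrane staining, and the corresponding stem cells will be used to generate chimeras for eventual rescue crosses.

Clone screening catches gross defects but cannot validate this allele. R80A/R81A protein looks normal in amount and location, yet homozygous mice resemble knockouts, dying at two to three weeks with severe intestinal leakage.

Build the vector with R80Q or R80L instead. Both suppress most excess cleavage, and disease is milder, with death at two to three months. After germline transmission, assess homozygotes for survival, histology and barrier function beside wild-type littermates, Epcam nulls and intestine-specific matriptase nulls. Discard any allele that tracks the Epcam null before breeding for rescue.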